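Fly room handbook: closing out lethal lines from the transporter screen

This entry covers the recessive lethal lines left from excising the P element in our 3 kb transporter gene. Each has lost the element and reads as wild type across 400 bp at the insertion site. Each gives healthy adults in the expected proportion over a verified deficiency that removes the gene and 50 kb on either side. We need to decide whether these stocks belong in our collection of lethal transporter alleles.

A hasty entry of "lethal transporter allele" would assign these deaths to the wrong gene. Process the lines as follows.

1. Read the deficiency result first, because it determines the work needed. When a locally clean line fails to complement, or is untested, a tiny indel 1–2 kb away remains a possible cause, and the whole gene and flanks need sequencing against the parent. These lines complement a deficiency covering that entire region, so the usual reading of a lethal elsewhere applies.

2. File the progeny counts with the short read, so that others can see the basis for the decision.

3. Record "element lost, insertion site intact, lethality complemented by spanning deficiency." This states only what was tested.

4. Order no further sequencing, because a nearby recessive lesion responsible for the deaths should also have killed the flies carrying the deficiency.

5. Remove the lines from the allele collection. Discard them unless someone wants to map the other mutation, since their lethality tells us nothing about the transporter.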